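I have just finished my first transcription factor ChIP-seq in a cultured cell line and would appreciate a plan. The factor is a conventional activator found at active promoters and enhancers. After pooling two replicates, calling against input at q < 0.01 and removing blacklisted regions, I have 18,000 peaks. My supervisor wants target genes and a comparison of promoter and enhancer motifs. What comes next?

Restrict the list to open chromatin before assigning any genes. Your q-value does not predict how many sites will validate. A quarter or more may lie in inaccessible DNA, and such calls usually fail retesting. Because they are mostly distal, they would add false targets and dilute your enhancer motifs.

1. Download DNase-sensitive regions for your line or a close relative, such as primary cells of its lineage.

2. Reduce each peak to its most enriched 250 bp and retain it only if that window overlaps one of those regions. File the remainder separately.

3. Count losses separately for peaks centered within 500 bp of a transcription start site and for distal peaks. Heavy losses can indicate a weak antibody or an unsuitable map.

4. Run qPCR in two independent ChIPs on 10 to 15 random regions each from retained peaks, removed peaks and open regions without peaks. Only the first group should commonly reach twofold over negative controls. This check matters because the supporting evidence is narrow and some real sites will be lost.

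5. Assign targets from the retained set, and search its promoter and distal sites for motifs separately.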